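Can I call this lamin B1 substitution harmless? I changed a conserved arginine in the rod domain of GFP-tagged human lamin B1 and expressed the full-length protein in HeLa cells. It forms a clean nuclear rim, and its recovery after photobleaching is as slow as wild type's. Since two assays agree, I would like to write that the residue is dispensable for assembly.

Not yet. Lamin B1's farnesyl anchor can hold a poorly assembling protein at the rim and restrict its movement, fooling both assays together. Change the CaaX cysteine to serine in both wild type and mutant, then repeat imaging and bleaching with all four constructs at similar expression. Compare within each background, because losing the anchor itself weakens rim targeting. A defect appearing only without farnesylation suggests that the anchor was compensating. Evidence for masking is limited to fly lamin, so this comparison is your check. Meanwhile, report only that you detected no difference in the farnesylated protein.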